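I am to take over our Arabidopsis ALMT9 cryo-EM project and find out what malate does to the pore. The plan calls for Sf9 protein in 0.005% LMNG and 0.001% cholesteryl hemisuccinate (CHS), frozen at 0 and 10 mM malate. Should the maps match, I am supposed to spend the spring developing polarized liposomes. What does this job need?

The buffer needs attention first. With this recipe, ALMT9 gives the same two lipid-plugged classes in both conditions, and CHS succinate groups sit in the entry and exit malate sites even at 10 mM malate. Matching maps would therefore be a poor reason to build liposomes.

I'll keep CHS out from the moment of solubilization, extracting with 2% dodecyl maltoside and exchanging into 0.005% LMNG. One portion gets 10 mM malate in its final buffer and the other gets none.

Both datasets then need identical symmetry expansion and several rounds of classification without alignment. I must sort on density in the pore and its side openings, the fenestrations, because the backbones can look alike.

In malate I should recover a narrow and a wide unplugged class, with more than two thirds of particles still plugged. Sharper maps and deeper sorting may account for some of that gain, and I can't credit malate without comparing the malate-free sample.

The liposomes can wait. I'll make up CHS-free buffers this week.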